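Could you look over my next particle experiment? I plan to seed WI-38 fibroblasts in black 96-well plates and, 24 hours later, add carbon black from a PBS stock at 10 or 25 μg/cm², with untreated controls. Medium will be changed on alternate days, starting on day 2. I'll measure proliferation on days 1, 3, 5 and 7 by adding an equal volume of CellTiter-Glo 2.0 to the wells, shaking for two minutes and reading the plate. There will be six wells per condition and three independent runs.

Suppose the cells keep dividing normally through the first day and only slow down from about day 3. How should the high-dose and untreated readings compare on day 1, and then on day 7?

Let's follow the light out of the well. CellTiter-Glo tracks cell number in ordinary cultures because the lysate is nearly transparent, so the same fraction of photons escapes from every well. Here we add reagent without removing the carbon black, then shake a strong absorber of visible light through the lysate, in the treated wells only.

Is there enough to matter? At 25 μg/cm² we have about 8 μg per well, or 0.25 g/m². Taking a rough absorption of 2 to 8 m²/g, depending on clumping, we get an optical depth of 0.5 to 2. For light generated throughout the liquid, that means losing roughly 20 to 55%. Heavy clumping or settling would lessen this, but a loss of tens of percent is plausible and could rival the biological effect. Subtracting a particle-only blank will not help, because the loss is proportional to the signal.

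We might also wonder whether ATP per cell changes. It could later, as stressed or enlarged cells accumulate, but with normal division on day 1 it is a weaker concern than absorption.

Then we have the medium changes. Day 1 wells contain the full dose, whereas changes on days 2, 4 and 6 remove loose particles and leave adherent and internalised ones. The optical loss will probably shrink without disappearing, so normalising to day 1 will not reliably cancel it.

We should therefore expect the high-dose wells to read clearly below untreated wells on day 1, despite equal cell numbers, falsely suggesting early toxicity. On day 7 they should also read lower, through real slowing plus residual absorption, probably overstating the cell deficit. To separate these, we can spike known ATP into parallel treated and untreated lysates at each time point and correct by its recovery. We should confirm the growth curve by counting stained nuclei, which particles can dim without much changing the count.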